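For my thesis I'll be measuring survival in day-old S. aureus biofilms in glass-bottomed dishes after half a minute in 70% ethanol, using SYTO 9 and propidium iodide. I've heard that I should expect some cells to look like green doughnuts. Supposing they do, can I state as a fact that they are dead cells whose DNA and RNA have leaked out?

No, offer that as the likely explanation. The rings do occur under those conditions, and they remain green even after a day in the fridge with propidium iodide. Loss of nucleic acids would explain this, since the red dye would have nothing to bind while SYTO 9 attached to something else near the membrane. But that mechanism is an inference, and some rings could be living cells whose interiors stain poorly.

Experience also varies across labs, so test your own dishes. Take high-resolution images of untreated, treated and ethanol-killed films, because widefield can make doughnuts look solid, and plate equivalent samples. Give rings their own column. If they are common in healthy films, titrate your SYTO 9. If they climb as colonies drop, score them as damaged, and try dividing filled green cells by all cells, rings included.

That pattern would support damage without proving leakage. With it in hand, write, "Hollow cells were presumed damaged and have probably lost their nucleic acids," and quote survival from your plates.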